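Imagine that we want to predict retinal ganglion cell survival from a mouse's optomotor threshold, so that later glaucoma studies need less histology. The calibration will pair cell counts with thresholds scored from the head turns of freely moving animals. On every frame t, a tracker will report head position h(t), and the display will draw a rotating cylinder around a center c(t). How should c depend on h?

Reported position is true position plus error. Setting c(t) = h(t) therefore turns every jerk or error into an immediate shift. Fast shifts visibly agitate mice, sometimes producing another jerk and closing a loop within the behavior we score. Speed is the likelier trigger, though errors might be responsible.

Instead, let c(t) = [h(t) + … + h(t−N+1)]/N. Any step d now moves the center d/N per frame. This remedy works, though others might too. Start around N = 20, increase it with live mice until looping ends, and hold it throughout the calibration.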